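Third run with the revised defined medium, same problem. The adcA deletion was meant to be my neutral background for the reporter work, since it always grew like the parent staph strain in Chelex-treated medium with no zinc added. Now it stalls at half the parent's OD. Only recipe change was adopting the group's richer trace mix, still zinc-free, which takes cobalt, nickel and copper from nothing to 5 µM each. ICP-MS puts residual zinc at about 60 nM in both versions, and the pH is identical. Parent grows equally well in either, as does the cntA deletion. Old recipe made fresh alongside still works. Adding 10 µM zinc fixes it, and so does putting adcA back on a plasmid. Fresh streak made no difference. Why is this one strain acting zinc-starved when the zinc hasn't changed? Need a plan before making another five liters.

Most likely the new metals are interfering with Cnt, the main zinc uptake route left in your adcA deletion. Its metallophore, staphylopine, also binds cobalt, nickel and copper, and each now outnumbers zinc about 80 to 1. The parent and cntA deletion are fine because they still have AdcA.

The metals could be competing with zinc for staphylopine, though that mechanism is unproven. Less likely, the mutant turns Cnt up and imports a toxic dose of them, which zinc would also rescue by repressing the system. Removing the offending metal fixes both.

Before making five liters, run one plate with all three strains:

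- Test the old recipe with cobalt, nickel and copper, singly and together, at 0.05, 0.5 and 5 µM. Include both complete recipes as controls.
- If one metal is responsible, omit it or use it well below the lowest dose that affects growth.
- If you need the mechanism, measure washed cells by ICP-MS. Lower zinc than in the old medium supports blocked uptake, while unchanged zinc with excess metal relative to the parent suggests toxicity.

Unless you need the richer mix, simply make the old recipe and keep the extra metals as separate stocks. Avoid 10 µM zinc as the fix if your reporters respond to zinc, since it will repress Zur-controlled promoters. I'd also move the reporters into the parent, because the deletion can alter zinc signaling even when growth looks normal.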